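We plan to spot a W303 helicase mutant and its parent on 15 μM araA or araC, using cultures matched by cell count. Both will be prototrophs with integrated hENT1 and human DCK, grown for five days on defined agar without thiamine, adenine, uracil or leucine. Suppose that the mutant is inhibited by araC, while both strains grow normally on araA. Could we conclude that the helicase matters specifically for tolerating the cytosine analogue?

Best answer: Many readers will suspect uneven spotting, but matching cell counts takes care of that. The harder issue is that you are comparing two precursors at equal external doses while one enzyme activates both. Cells respond to the amount of active product, so the enzyme's preference can masquerade as selectivity in whatever lies downstream.

DCK, deoxycytidine kinase, is good at phosphorylating araC and relatively poor with araA, and the native adenosine kinase does not usefully fill the gap. Your araA plate may thus be a much milder challenge. How much milder has not been established for this construct, but the bias points toward the very pattern you describe. You could report araC sensitivity, whereas a claim of specificity might credit the helicase with a property of DCK.

Having hENT1 does not rescue the argument. On this medium, yeast already takes up enough of both drugs, and what it chiefly lacks is their initial phosphorylation. Human adenosine kinase (ADK) together with DCK sensitises it to both, with no foreign transporter.

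Put that pair into the parent, your mutant and a Pol δ proofreading mutant, and blot to confirm comparable expression. Titrate each drug separately, beginning around 10–20 μM and including a kinase-free control. Spot threefold dilutions, and find for each drug a dose that spares the engineered parent while inhibiting the proofreading mutant. Argue for selectivity only if your helicase mutant still responds to araC alone at those calibrated doses.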